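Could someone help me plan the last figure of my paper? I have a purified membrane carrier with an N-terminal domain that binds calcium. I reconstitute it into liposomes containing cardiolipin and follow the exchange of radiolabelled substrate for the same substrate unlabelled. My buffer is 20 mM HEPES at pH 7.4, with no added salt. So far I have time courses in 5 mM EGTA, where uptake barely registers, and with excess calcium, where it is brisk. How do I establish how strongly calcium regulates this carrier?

A fold stimulation taken from those curves could credit the protein with an effect on the membrane. Divalent cations supply counter-charges for anionic headgroups. Removing them in salt-free buffer can abolish uptake, so adding calcium makes even an unregulated carrier look regulated. The essential change is to keep about 1.5 mM free Mg²⁺ in both conditions.

1. Treat buffers with Chelex at 3 g/L before adding magnesium. Measure residual calcium by ICP-MS if you can.
2. Strip the protein for 30 minutes with 50 mM each of EGTA and EDTA. Desalt into 5 mM EGTA without EDTA, which binds magnesium strongly.
3. Reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂. Keep magnesium in the gel-filtration and wash buffers too.
4. Make the calcium-free buffer with 20 mM HEPES at pH 7.4, 5 mM EGTA and 1.5 mM free Mg²⁺. Total metal equals free + total EGTA × free/(Kd + free), using the apparent Kd for your pH, temperature and ionic strength.
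5. For the calcium buffer, include about 6 mM CaCl₂, giving 1 mM free. Calcium now saturates the EGTA, so about 1.5 mM total magnesium suffices. Readjust the pH.
6. Assay the transport domain alone in both buffers. If calcium stimulates it similarly, the sensor is not responsible. If it is inactive without calcium, titrate magnesium until uptake plateaus.
7. Assay a folded mutant with alanines replacing the calcium-coordinating residues. Full activity argues against magnesium or trace calcium activating that site.
8. Divide initial rates by the moles of protein actually incorporated.

Claim regulation only if the wild type responds with magnesium present and neither control does. The evidence for this artefact comes from one carrier, and membrane destabilisation is inferred, so run a leakage assay if you intend to state the mechanism.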